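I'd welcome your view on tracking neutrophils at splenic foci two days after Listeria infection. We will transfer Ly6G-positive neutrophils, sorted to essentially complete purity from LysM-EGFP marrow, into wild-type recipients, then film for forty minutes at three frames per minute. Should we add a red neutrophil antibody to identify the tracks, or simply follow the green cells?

Reading identity from one label in a new setting can mislead, because other cells may display it there. A dye that fills three neurons in one worm species probably fills a different trio in a relative. In an infected LysM-EGFP mouse, the corresponding trouble is that splenic monocytes and neutrophils become similarly bright, so their resting distinction fails.

That confusion needs a second population carrying the reporter. Your recipients have no EGFP gene, and the only cells supplying it have already been identified as neutrophils by an unrelated marker. Host monocytes cannot express it, however activated they become, and a donor neutrophil that dims is still a neutrophil.

Follow the green cells. Set detection above tissue background, track intact cells as usual, and report them as transferred neutrophils.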